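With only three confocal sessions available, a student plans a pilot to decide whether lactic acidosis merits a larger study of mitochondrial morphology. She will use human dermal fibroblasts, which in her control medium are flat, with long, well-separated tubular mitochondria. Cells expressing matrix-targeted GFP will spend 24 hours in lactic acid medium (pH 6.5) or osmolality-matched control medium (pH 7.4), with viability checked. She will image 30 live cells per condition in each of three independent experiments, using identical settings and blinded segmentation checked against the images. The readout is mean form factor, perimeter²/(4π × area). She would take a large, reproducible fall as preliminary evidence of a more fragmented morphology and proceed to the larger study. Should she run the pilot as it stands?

Form factor works best when mitochondria lie in one plane and can be outlined individually, since overlaps turn separate objects into one complicated shape. Her flat fibroblasts with long, separated tubules suit it well, and they start high enough to leave plenty of room for a fall.

Could the acid spoil that? GFP dims at low pH, and a dim tubule can break into pieces at a fixed threshold. But this GFP is in the matrix, which should stay more alkaline than the medium, and she is checking the segmentation against the images, blind. A continuous tubule chopped up by the mask, or a signal too faint to outline, would show there. So would cells rounding up and piling their mitochondria together. Osmolality is matched and viability is checked, which covers osmotic stress and dying cells.

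Then there's what the number means. A tubule ten microns long and half a micron wide scores about seven, while a one-micron piece scores a little over one, so real fragmentation should be obvious. Shortening and swelling could also lower the score without any extra fission. That would matter if she were claiming a mechanism, but she only wants preliminary evidence about morphology. A large shift from long tubules to short, round objects would merit the larger study either way, and she'll have the images to see it. Likewise, separating lactate from low pH can wait, because her question concerns the two together.

As for numbers, her replication is really three experiments, with thirty cells steadying each mean. That could miss a subtle effect, but she's looking for a large one that repeats.

I don't see anything here that would change the decision she needs to make. Yes, she should use her three sessions to run the pilot as it stands.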